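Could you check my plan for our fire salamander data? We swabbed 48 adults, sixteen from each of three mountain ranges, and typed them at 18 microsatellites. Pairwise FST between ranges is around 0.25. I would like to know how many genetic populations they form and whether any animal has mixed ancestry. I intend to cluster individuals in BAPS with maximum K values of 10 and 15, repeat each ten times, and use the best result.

Your plan is suitable. The time to distrust a moderate maximum in BAPS is when roughly a thousand or more individuals may conceal small, faintly differentiated populations. The maximum limits the fineness of the starting partition, so those groups can be lost in every run. That calls for a site-level score as a benchmark and maxima in the hundreds.

You have 48 animals from strongly separated ranges. Ten or fifteen starting clusters already divide them into handfuls, and each range supplies a third of the sample, so there is no large background in which to lose a subtle group.

Run the replicates as proposed and retain the partition with the highest log marginal likelihood. Confirm that the leading runs agree on membership and that the inferred number lies below your maximum. Look at whether any very small cluster consists of close relatives, then run the admixture analysis on the retained partition. Report the maxima, replicate count and best score. You have no reason to enlarge the search.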